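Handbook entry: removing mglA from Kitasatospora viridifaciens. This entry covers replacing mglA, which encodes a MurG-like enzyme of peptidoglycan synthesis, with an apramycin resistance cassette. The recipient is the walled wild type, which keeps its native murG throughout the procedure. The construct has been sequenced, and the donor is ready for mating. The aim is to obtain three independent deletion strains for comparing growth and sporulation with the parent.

Select on ordinary maltose-yeast extract medium (MYM). High-sucrose recovery medium is needed when murG is deleted and MglA must take over, because that mutant can fail to emerge on MYM despite growing there later. Here murG stays intact, and mglA alone is readily deleted on MYM.

1. Mate, then select on MYM with apramycin and nalidixic acid, which removes the donor.
2. Restreak and keep apramycin-resistant, backbone-sensitive colonies, since these indicate a second crossover.
3. Confirm loss of mglA by PCR, because cells with multiple chromosomes can retain a copy.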